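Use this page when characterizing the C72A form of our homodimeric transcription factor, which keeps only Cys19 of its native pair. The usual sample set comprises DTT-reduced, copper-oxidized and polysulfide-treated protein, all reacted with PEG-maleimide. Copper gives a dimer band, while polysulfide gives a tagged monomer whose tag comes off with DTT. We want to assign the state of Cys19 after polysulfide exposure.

Cys19 has lost its usual partner, so polysulfide may link it to another subunit.

1. Remove an aliquot before adding PEG-maleimide, because tagging can convert even fully sulfur-bridged protein into monomer.
2. Load it alongside the tagged samples without reductant or boiling, to keep linkages intact. Copper is no substitute, since disulfides withstand tagging.
3. Divide that aliquot's dimer signal by its dimer plus monomer signal to estimate prior crosslinking.
4. Compare lanes, because removable PEG alone only supports added sulfur. Vanishing dimer suggests a cleaved bridge, whereas preexisting monomer supports a persulfide or longer chain.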